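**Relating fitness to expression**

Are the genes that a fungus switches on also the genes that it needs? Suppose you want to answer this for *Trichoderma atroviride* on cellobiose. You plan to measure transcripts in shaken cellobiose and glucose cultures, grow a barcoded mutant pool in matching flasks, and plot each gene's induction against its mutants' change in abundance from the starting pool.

A shapeless plot would be hard to interpret, because such fitness scores hardly correlate even with their own replicates. Expect R of about 0.1 from liquid mycelium, compared with about 0.6 from new conidia grown on agar.

Establish a repeatable fitness measurement first. From a single spore pool, with starting samples prepared alike, grow triplicate cellobiose and glucose cultures in both formats. Sequence barcodes from mycelium after 48 hours and from plate conidia after 84 hours at 28 °C. Calculate cellobiose-versus-glucose scores, then compare replicate correlation, scatter and loss of known utilization mutants. If neither format is adequate, test whether more spores, reads and replicates help.

Are plates certain to solve the problem? No. Their longer growth, sporulation step and different starting-sample preparation might merely spread scores out, raising R without reducing error. Scoring against glucose could then erode their lead.

When both formats perform comparably well, use liquid, which matches your RNA samples. When plates remain clearly better, take the fitness axis from a spore-to-spore screen.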